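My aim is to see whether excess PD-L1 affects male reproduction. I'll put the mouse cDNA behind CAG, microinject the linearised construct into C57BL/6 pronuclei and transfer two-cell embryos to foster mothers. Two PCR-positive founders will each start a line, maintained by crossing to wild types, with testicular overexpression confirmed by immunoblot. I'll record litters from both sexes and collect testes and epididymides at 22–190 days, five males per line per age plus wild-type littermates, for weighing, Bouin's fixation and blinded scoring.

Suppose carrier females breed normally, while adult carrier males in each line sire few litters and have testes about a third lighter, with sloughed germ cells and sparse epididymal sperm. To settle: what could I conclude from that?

Lighter testes, sloughed germ cells and sparse epididymal sperm fit together as a failure of sperm production, with cells leaving the seminiferous epithelium before they mature. That would explain the scarcity of litters. Wild-type littermates control for background and husbandry, and blinded scoring of identically fixed tissue makes a handling artefact unlikely, particularly with organ weights agreeing.

Could the construct have broken a fertility gene where it landed? With one line, that would be a serious alternative. However, my two founders represent independent integrations, so each would have had to hit a locus that gives the same male-specific defect. Crossing to wild types also keeps carriers hemizygous, so both disruptions would ordinarily have to act despite an intact second copy. That coincidence is too remote to compete with what the lines demonstrably share, which is excess testicular PD-L1. I don't need to map the insertions to interpret this result.

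The age series will show when the defect first appears, and whether the first wave of spermatogenesis is affected or the epithelium deteriorates later. Since carrier females breed normally, I can maintain both lines through them.

I could conclude that PD-L1 overexpression impairs spermatogenesis and male fertility in these mice, with germ cell sloughing, a roughly one-third reduction in testis weight and few sperm reaching the epididymis, while leaving female fertility, as measured by litters, intact.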